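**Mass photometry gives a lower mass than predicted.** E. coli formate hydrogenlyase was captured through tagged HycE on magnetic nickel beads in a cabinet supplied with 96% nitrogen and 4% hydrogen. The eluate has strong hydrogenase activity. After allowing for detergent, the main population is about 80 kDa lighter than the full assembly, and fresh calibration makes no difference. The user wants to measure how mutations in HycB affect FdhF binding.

Formate hydrogenlyase purified under hydrogen keeps its hydrogenase activity while losing nearly all of the 80 kDa subunit FdhF. Repeat the lysis, capture and measurement in air, starting with wild type. Expect a heavier population alongside the light one, because retention is only partial, and confirm FdhF by gel and mass spectrometry. Air damages the [NiFe] site, so assay hydrogenase separately with anaerobic material and report binding as that of air-exposed enzyme. Evidence for this remedy is limited, so verify it on two halves of one pellet before comparing mutants.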